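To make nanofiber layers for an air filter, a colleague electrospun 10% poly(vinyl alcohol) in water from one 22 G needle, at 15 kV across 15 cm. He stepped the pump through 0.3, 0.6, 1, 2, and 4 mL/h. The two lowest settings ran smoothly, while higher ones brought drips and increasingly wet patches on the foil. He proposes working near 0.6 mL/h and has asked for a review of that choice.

Stopping at the first unstable rate can mislead when ethyl cellulose is spun from aqueous ethanol. There, slow feeds let the tip dry and clog, and steady spinning can return at 100–150 mL/h. Fast flow probably outruns the drying, while ethanol loss may precipitate the polymer in flight.

His polymer, however, is dissolved in water alone. There is no volatile good solvent whose departure leaves the polymer in a nonsolvent, so the jet must dry by losing water. More feed means more water to remove, and the wet patches mark a real limit. His ordinary approach is right, and he should complete it as follows.

1. Keep the solution, voltage, and distance fixed, and ground the collector. Record temperature and humidity, because both affect drying.
2. Test from 0.4 to 1 mL/h in steps of 0.1 mL/h, letting the flow settle after each change. This brackets the boundary he has already found.
3. Watch the cone at each setting, and collect on fresh foil for ten minutes. Switch off and discharge the supply before touching the needle or changing the foil.
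4. Stop increasing the rate once dripping or wet deposition persists.
5. Dry the samples and examine them by electron microscopy. Reject settings that give fused fibers, films, or many beads, and check that the diameters suit the filter.
6. Choose a rate slightly below the highest acceptable one, leaving room for changes in humidity.
7. Repeat that setting for a full-length run on another day, then dry and weigh the mat. Calculate yield as dry mass divided by the product of feed rate, time, and polymer mass per solution volume.

If 0.6 mL/h passes these checks, he should adopt it. If he needs more material, he can spin for longer or add needles.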